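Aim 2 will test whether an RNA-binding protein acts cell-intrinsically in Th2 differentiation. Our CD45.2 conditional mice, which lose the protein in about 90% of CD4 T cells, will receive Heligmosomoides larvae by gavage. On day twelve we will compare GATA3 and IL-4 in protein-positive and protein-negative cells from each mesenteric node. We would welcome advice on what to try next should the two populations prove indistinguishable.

The contingency should allow for the fact that your control cells are not independent of the mutation. They rely on an inducer that responding cells provide for one another, and when nearly all providers are compromised, having a working gene may bring no visible advantage.

In these mice, only one cell in ten keeps the protein. Such escapers can differentiate as poorly as deleted cells. Insufficient IL-4 is the probable reason, although the evidence is limited and indirect. You could thus report no intrinsic role for a protein that has one. Falling back on polarisation in culture would not settle it, as added IL-4 may override the requirement.

Please add separate, equally infected controls to the first experiment. If both of your populations match them, there is no defect in this assay to explain. If both fall short, their similarity does not exclude an intrinsic requirement, and the next step should be mixed bone marrow chimeras.

Use irradiated CD45.1 recipients and equal amounts of mutant and CD45.1/CD45.2 control marrow, which should make 55% of donor T cells gene-sufficient. Budget at least eight weeks before infection, and include control-only chimeras as a benchmark. Should control donor cells still respond weakly, cut the mutant share to a quarter, for nearly 80% competent cells. Once they respond robustly, decide the aim by a paired comparison of the donors' GATA3+ IL-4+ frequencies.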